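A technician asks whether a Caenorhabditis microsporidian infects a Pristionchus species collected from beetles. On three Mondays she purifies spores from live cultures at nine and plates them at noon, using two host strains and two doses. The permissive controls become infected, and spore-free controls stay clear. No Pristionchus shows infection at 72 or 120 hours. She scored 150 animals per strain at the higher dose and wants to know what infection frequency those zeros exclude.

Suppose each animal independently becomes detectably infected with probability p. The chance of finding none among n animals is then (1 − p)^n.

That probability belongs to the host and inoculum together. Had the spores been stored at −80°C, p might have fallen to nearly zero in a marginal host while staying high in the control. The evidence for such loss is slim, but it would justify repeating a negative with fresh spores. Here, purification and plating were three hours apart, so p already describes fresh spores and the usual calculation applies.

To obtain the 95% upper bound, find the value of p that makes a zero only 5% likely:

(1 − p)^n = 0.05.

Taking logarithms gives n ln(1 − p) ≈ −3. For small p, ln(1 − p) ≈ −p, so p ≈ 3/n.

With n = 150, the bound is about 2% for each strain. She should report no infection detected, giving that bound for these preparations, this dose, and these conditions. She needs no further exposure to do so.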